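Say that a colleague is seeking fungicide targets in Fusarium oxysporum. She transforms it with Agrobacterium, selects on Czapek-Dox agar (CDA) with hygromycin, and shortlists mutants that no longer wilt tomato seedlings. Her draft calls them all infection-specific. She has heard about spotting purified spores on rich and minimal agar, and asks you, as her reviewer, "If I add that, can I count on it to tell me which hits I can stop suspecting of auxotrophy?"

Yes. Normal growth of a purified strain, alone on unsupplemented CDA, is sound grounds for setting auxotrophy aside. Her draft needs that evidence, because some mutants recovered by this selection later grow barely or not at all on CDA. Feeding by untransformed hyphae and bacteria on the selection plate is one unproven explanation.

Her shortlist may also concentrate weak strains. Their share of hits is f × p / h, where f is their frequency in the library, p their chance of scoring and h the overall hit rate. They are enriched whenever p exceeds h, and growth defects are commoner among strong hits like hers.

She should grow bacteria-free, single-spore cultures of every hit and the parent on rich medium, wash the conidia and adjust them to 10^7/ml. Well-separated 2 μl spots go on potato dextrose agar (PDA), antibiotic-free CDA and sole-carbon plates. For those, she needs 0.17% Yeast Nitrogen Base lacking amino acids and ammonium sulfate, 50 mM KNO3 and 1.5% agar, plus 1% sucrose, glycerol, ethanol, malic acid or citric acid (acids at pH 6.0). She should record diameter and appearance after 7 days at 25°C.

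A hit resembling the parent everywhere can advance. One that struggles on particular carbon sources may have a utilization defect, and one that struggles everywhere needs its disease score judged against biomass.

For a hit that is healthy on PDA but weak on CDA, the first things to try are pooled, then single, amino acids, vitamins and nucleobases, and ammonium instead of nitrate. She should look for the return of both growth and wilting, without presuming a biosynthetic gene, as peroxisome mutants can look the same.

She should reserve "infection-specific" for normally growing hits, and confirm each proposed target by complementation or independent deletion.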